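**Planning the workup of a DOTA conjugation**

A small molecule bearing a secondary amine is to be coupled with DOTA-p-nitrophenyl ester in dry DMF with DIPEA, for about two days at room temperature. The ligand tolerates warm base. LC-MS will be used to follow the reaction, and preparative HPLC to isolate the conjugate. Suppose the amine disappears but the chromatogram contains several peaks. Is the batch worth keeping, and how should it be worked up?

Some peaks in such mixtures can be the desired conjugate with one to three extra p-nitrophenyl groups on its chelator. Collecting only the product peak discards them, and abandoning the batch gives up a workable coupling. Heating clears these adducts, likely by returning them to product.

Once the amine is consumed, search for neutral masses of amine + 386.18 + 121.02n. Product has n = 0, and adducts have n = 1–3. Without adducts, purify directly. Otherwise, stir at 70 °C for 3 hours before concentrating or acidifying. Repeat the LC-MS, checking that product grows as adducts fall. For persistent adducts, try longer heating or a little water on an aliquot.

This works for sulfonated biaryl PD-L1 ligands with piperidine or piperazine linkers, although it has not been shown to beat immediate purification. For another scaffold, first compare room-temperature and 70 °C aliquots after 3 hours, using an internal standard, and heat only if the hot one gains more product.

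Keep the batch, clear the adducts, and then purify by C18 HPLC.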